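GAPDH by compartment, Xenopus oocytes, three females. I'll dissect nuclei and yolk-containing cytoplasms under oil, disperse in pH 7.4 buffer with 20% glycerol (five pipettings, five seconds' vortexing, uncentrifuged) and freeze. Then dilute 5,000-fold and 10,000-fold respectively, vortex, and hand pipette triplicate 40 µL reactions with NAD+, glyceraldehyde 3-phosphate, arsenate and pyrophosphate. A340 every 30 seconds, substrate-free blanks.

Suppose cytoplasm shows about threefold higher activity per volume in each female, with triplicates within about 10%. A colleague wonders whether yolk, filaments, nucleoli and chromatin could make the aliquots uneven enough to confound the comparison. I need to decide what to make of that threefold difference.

Your readout responds to NADH formation, but also to anything that changes light scattering. Yolk could scatter or settle, though at a 10,000-fold dilution there is very little in the light path. A constant offset would not affect the slope, and drift or reduction of NAD+ by endogenous substrates would appear in your substrate-free blanks. Without GAPDH, you would expect nearly flat corrected traces. Reactions that consume NADH should also be minor with their substrates so diluted.

Your colleague's concern would matter if much of the enzyme travelled in a few lumps. However, GAPDH is largely soluble, and any loose association with filaments should weaken on such extensive dilution. Even 40 µL of the diluted cytoplasm represents about 4 nL of original material, enough to contain many yolk platelets. Nucleoli and chromatin may be sampled less evenly, but are unlikely to hold much of the activity. Lumpy sampling would give erratic wells, whereas yours agree within about 10%. Triplicates from one dilution cannot reveal an error made upstream, but the same ratio in three separately prepared females argues against that too. A consistent bias would require losing about two thirds of the nuclear activity each time, which is implausible with dissection under oil and no pellet discarded.

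Yolk does affect what per volume means, because it occupies cytoplasmic space that soluble enzyme cannot enter. That makes the difference per accessible volume larger than the one you measured, so it cannot explain away your result.

I would take the threefold difference as real, using linear initial rates corrected for the respective dilutions. Report it as approximately threefold higher GAPDH activity per total volume in yolk-containing cytoplasm than in nuclei, under your assay conditions. It describes enzyme capacity rather than glycolytic flux in the oocyte, and uneven aliquots are not a credible explanation for it.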